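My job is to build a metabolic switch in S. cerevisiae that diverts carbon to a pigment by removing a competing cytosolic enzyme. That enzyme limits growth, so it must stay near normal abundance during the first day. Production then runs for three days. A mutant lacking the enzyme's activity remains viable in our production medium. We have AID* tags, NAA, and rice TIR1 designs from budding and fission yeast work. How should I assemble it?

Killing the culture by removing the enzyme is the obvious fear, but the viable mutant answers it.

The harder matter is that I am tempted to rank parts by how they ought to work and how they behave in another species. Such rankings can invert in a new host, for unwanted activity as well as wanted activity.

I would naturally assume that Skp1-TIR1, which improves depletion in fission yeast, is the more aggressive and leakier receptor. Choosing plain TIR1 to be gentle could then drain my enzyme early and cost me biomass.

In budding yeast the order is reversed, and the reason is unknown. At moderate expression, plain TIR1 acts faster but removes about 30% of a reporter without auxin. The fusion leaves the baseline almost untouched and takes around three hours to deplete a cytosolic reporter, a trivial wait in a three-day run. I will use the fusion with a medium-strength promoter and induce with 1 mM NAA. First I will compare uninduced enzyme levels and growth in untagged, tagged-only and tagged-plus-fusion strains, because the tag itself can do harm.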